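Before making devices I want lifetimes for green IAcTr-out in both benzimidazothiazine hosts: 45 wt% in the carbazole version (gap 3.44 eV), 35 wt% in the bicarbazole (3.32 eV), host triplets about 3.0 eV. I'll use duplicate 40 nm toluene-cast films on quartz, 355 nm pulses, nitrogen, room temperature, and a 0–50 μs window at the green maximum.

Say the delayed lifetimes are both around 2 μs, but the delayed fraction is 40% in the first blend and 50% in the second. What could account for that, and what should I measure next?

The likeliest explanation is a modest change in the emitter's triplet formation or recycling, caused by less concentration quenching at 35 wt%, a different host environment, or both. Next, measure absolute photoluminescence quantum yields under nitrogen and nanosecond prompt lifetimes, including films at matched loadings.

The delayed fraction depends on competition among intersystem crossing, its reverse and decay, so similar delayed lifetimes can accompany different fractions. The 355 nm photons (3.49 eV) can also excite both hosts, but host afterglow should be negligible. At these loadings, nearly every host molecule neighbours an emitter, and its singlets and 3.0 eV triplets transfer rapidly downhill. The yields and prompt lifetimes will let you estimate reverse intersystem crossing rates and choose between the blends.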